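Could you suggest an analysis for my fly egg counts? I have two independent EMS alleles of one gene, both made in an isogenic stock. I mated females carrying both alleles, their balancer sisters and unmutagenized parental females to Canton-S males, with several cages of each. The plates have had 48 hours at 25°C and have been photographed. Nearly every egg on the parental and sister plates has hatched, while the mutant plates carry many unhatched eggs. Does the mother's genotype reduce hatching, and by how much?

A hasty answer can miss or inflate a maternal effect when the inbred parent is itself subfertile. Such a parent makes affected mutants look ordinary, while balancer sisters mask recessive background defects and make the mutants look too bad. The sign is a large gap between the controls, and resolving it takes staged embryos. Your parental and sister eggs nearly all hatched, so that problem is absent and the ordinary hatch comparison will answer your question.

1. Score 300 to 400 eggs per maternal genotype, spread across the cages. Hide the genotype labels while counting, and record each cage separately.

2. Calculate each cage's hatch rate as 1 − (unhatched eggs / total eggs).

3. Tabulate the two controls side by side, so that readers can see that both provide a healthy baseline.

4. Fit a binomial regression of hatched and unhatched counts on maternal genotype. Allow for variation among cages, for example with a random cage effect, because eggs from one cage share mothers and conditions.

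5. Make the three pairwise comparisons. Test the P values from smallest to largest against 0.0167, 0.025 and 0.05, stopping at the first that fails.

6. Report the control rate minus the mutant rate in percentage points, with a confidence interval, for each control. The two estimates should be close.

If the mutant rate is clearly below both, conclude that these mothers have reduced hatching. All crosses used the same wild-type stock for fathers, so every embryo receives a working paternal copy of the gene. Your two independent alleles also make an unrelated induced recessive mutation an unlikely cause.

You do not need timed fixations or any exclusion of eggs for this conclusion. Staining would become useful if you later wanted to know whether the failed eggs were fertilized and when they stopped developing.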